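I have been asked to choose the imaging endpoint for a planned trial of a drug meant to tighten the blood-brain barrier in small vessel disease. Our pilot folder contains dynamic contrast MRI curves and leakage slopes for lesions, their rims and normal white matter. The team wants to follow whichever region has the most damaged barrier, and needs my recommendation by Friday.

Picking the steepest Patlak slope might just select the most vessel surface, since the slope reflects permeability times surface. I need plasma volume (vp) too. Its direction in lesions and rims varies between labs, so I'll check ours.

Before recommending anything, I'll fit slope against region with repeated measures, add vp as a covariate, and show the team vp and both sets of contrasts with confidence intervals. A surviving excess tentatively supports that region. I won't discard lesions if theirs disappears, because fewer, wider vessels hold more plasma per unit surface, letting adjustment conceal real damage.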